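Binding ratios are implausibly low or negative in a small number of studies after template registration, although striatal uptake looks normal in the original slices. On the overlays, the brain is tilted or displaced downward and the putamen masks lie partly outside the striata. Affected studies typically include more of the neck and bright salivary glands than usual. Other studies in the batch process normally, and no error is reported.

Most likely, the extra neck and salivary activity is pulling the registration into a wrong solution. The masks then sample background, giving low or negative ratios, and no error appears because the optimizer still converges.

Crop the affected volumes just below the cerebellum, preserving the world coordinates, and rerun from the originals. Initialize on the cropped brain, since a whole-image center of mass is biased toward the neck. Run rigid registration before affine, with a slightly dilated template brain mask restricting the metric. If the glands survive cropping, mask them out or cap their intensity in a copy used only for registration, then apply the transform to the untouched data.

Try this on two or three failures first. If they remain tilted, suspect the starting pose, and reorient them manually or use a multistart rotation search. For stubborn cases, register through an aligned CT if available, or place the regions manually. Check also that the reference mask sits within the brain, because gland activity there lowers the ratios further.

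Once it works, rerun the whole batch with the same settings, as milder misalignment can produce believable but falsely abnormal values. Flag outlying scales, rotations and template similarity scores automatically, and review every overlay. Avoid excluding studies on low ratios alone, since that would discard severe disease too.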